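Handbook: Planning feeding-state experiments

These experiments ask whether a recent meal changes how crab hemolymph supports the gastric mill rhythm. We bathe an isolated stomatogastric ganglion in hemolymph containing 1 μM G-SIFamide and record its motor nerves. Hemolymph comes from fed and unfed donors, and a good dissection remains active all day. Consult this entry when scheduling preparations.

One exposure to this mixture suppresses later gastric mill activation for hours, although the pyloric response persists.

1. Randomize each ganglion to one feeding state, because a second treatment would look falsely weak.
2. Apply hemolymph alone, then with peptide, for 15 minutes each, to isolate the peptide's contribution.
3. Exclude later exposures, since pyloric acceleration does not demonstrate recovery.
4. Identify the rhythm by inferior cardiac bursts lasting at least one second with pyloric interruptions, because dorsal gastric timing varies.
5. Compare rhythmic fractions between ganglia, since segments within one recording are correlated.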